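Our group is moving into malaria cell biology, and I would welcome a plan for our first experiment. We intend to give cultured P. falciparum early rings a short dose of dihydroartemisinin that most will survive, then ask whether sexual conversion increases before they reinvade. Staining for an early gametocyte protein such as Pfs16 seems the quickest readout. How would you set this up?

I would make day-4 gametocytes your main endpoint. Following such a pulse, the share of parasites staining for Pfs16 can rise during the exposed cycle with little movement in reporter or Giemsa counts. This is established for NF54-10.3-Tom treated 1–6 hours after invasion, and is a reason to check before trusting the stain in another line. The assays differ in timing and method, and why they disagree is unsettled.

Begin on day 0 with synchronised rings, split into treated and drug-free arms. Apply 5 or 10 nM dihydroartemisinin for three hours and wash it away.

On day 1, determine each arm's total parasitaemia ahead of schizont rupture. From then on, supply 50 mM N-acetylglucosamine to prevent asexual multiplication.

On day 4, read Giemsa smears for gametocytes per red cell. Divide that gametocytaemia by the day-1 parasitaemia and multiply by 100. Report both this rate and the gametocytaemia, so that readers can spot an increase caused by a reduced denominator.

Late smears can overlook converts killed by the drug. A gexp02 reporter read at 30–40 hours after invasion helps with that, but needs a transgenic line. Either readout is usable, and neither has been shown to be more accurate.

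Should you need staining for routine work, check it in replicate cultures. Hold separate aliquots in 80 nM ML10, in place of N-acetylglucosamine, from 30–35 hours until smearing at 48–53 hours after invasion. Compare treated-to-control staining ratios, per parasite and per red cell, against Giemsa ratios on days 4 and 6. Matching ratios support the stain. An increase seen only per parasite implicates the denominator, while extra gametocytes seen only on day 6 make later smears worth trying first.

For your first experiment, draw the conclusion from the day-4 counts, and describe any increase limited to Pfs16 as higher marker positivity without confirmed conversion.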